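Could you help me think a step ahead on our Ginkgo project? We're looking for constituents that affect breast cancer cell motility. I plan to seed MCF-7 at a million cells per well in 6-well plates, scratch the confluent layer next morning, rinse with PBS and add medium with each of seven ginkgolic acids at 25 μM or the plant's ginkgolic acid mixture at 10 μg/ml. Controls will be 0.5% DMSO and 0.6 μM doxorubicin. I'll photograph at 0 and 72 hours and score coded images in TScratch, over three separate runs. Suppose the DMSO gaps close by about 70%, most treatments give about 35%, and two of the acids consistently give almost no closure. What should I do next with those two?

Picture a cell at the wound edge. It has had one night to attach, loses its neighbours, sits briefly in PBS, and then meets a greasy, salicylate-like molecule for three days. It should recover quickly from the rinse, as will the controls. The question is whether it stays healthy enough to crawl.

Ginkgolic acids enter membranes and can disturb mitochondria, so killing could mimic arrested migration. However, if your medium contains the usual 10% serum, it supplies roughly 30 to 40 μM albumin, with several lipid-binding sites per molecule. The cell then meets only a small fraction of your 25 μM as free compound, and a dense monolayer dilutes that further among its membranes. Killing sufficient to stop closure would probably show as rounded cells, holes behind the edge or a widening gap. I think that is unlikely in serum, though much more plausible without it.

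The same cell would also normally divide during those 72 hours, so slower growth could contribute to an open gap. That could explain some of the fall to 35%, but it is a weaker explanation for almost no closure, because a healthy, nondividing edge cell can still spread and advance. Your doxorubicin wells give only a loose comparison, since that drug both arrests and kills cells.

I would take those two forward as your leading motility candidates, provided the existing photographs show intact sheets. Run a dilution series from about 3 to 25 μM, imaging at 12, 24 and 48 hours with division suppressed, and include live and dead cell counts at the same density and serum concentration. I expect living cells with slower edges. If so, confirm the effect by tracking a more motile line such as MDA-MB-231 before pursuing mechanism. If closure falls only where viability does, reclassify that acid as cytotoxic.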